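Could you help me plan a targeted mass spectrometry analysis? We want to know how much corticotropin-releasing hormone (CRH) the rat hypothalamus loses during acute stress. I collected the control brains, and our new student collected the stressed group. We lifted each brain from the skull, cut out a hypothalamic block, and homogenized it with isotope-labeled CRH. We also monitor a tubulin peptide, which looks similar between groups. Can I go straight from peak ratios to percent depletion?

Establish first that both groups retained the median eminence. This small structure holds much of the hypothalamic CRH and can tear away as the brain is lifted, so different hands can create apparent depletion. Tubulin is everywhere, and your labeled standard arrived after dissection. Neither can detect that loss.

Collect new blocks with dissectors balanced across groups. Score the median eminence before homogenizing, reject damaged specimens on anatomy alone, and compare the intact ones. Any recovery marker must share CRH's location. Report your unverified samples as amounts recovered, noting possible tissue loss, without a depletion percentage.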